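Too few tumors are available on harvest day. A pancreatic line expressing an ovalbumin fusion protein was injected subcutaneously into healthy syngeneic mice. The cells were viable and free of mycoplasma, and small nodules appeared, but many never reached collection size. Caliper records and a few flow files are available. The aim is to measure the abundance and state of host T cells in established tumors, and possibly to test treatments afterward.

The likely cause is an early CD8 response against the antigen. Adding cells leaves that response in place. Suspend it with a single depleting dose, which can permit growth in every animal, even when CD8 cells are what you intend to measure.

1. Select a validated depleting anti-CD8. Clone 2.43 is common, and other clones may differ in recovery time.
2. Pilot it against an isotype control, comparing take, growth and infiltration. The evidence comes from just one laboratory's model and does not establish that repertoire or residency returns to normal.
3. Deliver 200 µg intraperitoneally on the day you implant 2.5–5 million cells subcutaneously. Dose all comparison groups alike, apart from undepleted controls. Do not redose.
4. Verify CD8 loss in blood after a few days, then sample weekly. Your detection antibody must still bind in the presence of the depleting one.
5. Collect tumors or begin treatment at about three weeks. Expect recovered CD8 cells and a dense infiltrate with exhaustion markers, probably driven by persisting antigen. If counts remain low, wait as humane endpoints allow.
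6. Stain for PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67, and include an antigen multimer. Most CD8 cells should be CD44-positive and CD62L-negative. Retain CD4 and Foxp3, because regulatory cells may make up around a quarter of tumor CD4 cells.
7. Record the fraction of mice with tumors, CD8 cells per gram and interferon gamma after peptide stimulation. Markers alone cannot demonstrate lost function.
8. When testing immunotherapy, give undepleted mice the same regimen, and compare both responses and CD103 on tumor-specific CD8 cells. A short blockade at implantation can stop radiation plus anti-CTLA4 from curing tumors, even after blood counts normalize. That combination has not been tried starting three weeks after anti-CD8, so these controls must settle the question.

Omit depletion for lines that take reliably, and for questions about initial priming, spontaneous rejection or the period before recovery.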